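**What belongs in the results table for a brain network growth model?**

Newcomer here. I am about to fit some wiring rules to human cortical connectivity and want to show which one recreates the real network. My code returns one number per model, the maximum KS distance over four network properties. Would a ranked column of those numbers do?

That column shows only how well distributions match. A human cortical model can rank highly with misplaced hubs and most long within-hemisphere edges missing. Add the Spearman correlation between model and real node degrees. Then add the fractions of real edges recovered and generated edges that are false, split at 30 and 90 mm. Include comparison rows for distance alone, smoothed random features (which can score as well as biological ones) and pairs of real people at equal parcellation and density. Label your existing column "distributional similarity" and judge recreation from the new ones.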